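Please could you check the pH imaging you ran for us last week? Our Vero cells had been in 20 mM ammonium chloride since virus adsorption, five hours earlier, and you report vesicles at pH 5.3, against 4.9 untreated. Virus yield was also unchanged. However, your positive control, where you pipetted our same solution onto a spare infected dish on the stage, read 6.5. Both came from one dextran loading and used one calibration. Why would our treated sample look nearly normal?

My best bet is that your dish was rinsed or imaged in buffer without ammonium chloride, which I need to check. Vesicles reacidify within minutes of washout, whereas the control was read with drug present. Its 6.5 argues against faulty solution or calibration.

Alternatively, the effect faded over five hours because the medium acidified or the cells compensated. To distinguish these, let's image a five-hour dish in its own medium, measure that medium's pH, then add fresh 20 mM drug at pH 7.4. A high initial reading implicates washout. If it starts low, use HEPES-buffered medium and refresh it, or switch to 100 nM bafilomycin A1. Staying low despite fresh drug would suggest compensation.

Washout at imaging wouldn't explain the unchanged yield, so repeat that with 30 minutes of pretreatment and drug throughout adsorption before concluding that entry is pH independent. Continuous treatment may also miss a later sensitive step, so start the drug in separate dishes before, during and after the exponential rise in titer, and compare yields.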